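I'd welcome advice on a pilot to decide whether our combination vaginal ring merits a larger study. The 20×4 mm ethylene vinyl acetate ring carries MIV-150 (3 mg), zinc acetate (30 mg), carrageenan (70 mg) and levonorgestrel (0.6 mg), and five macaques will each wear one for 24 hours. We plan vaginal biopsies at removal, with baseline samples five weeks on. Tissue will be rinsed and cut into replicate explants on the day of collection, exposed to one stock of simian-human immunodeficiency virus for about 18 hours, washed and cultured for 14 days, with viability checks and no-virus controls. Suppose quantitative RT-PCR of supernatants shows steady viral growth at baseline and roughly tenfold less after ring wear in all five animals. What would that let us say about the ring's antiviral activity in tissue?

An explant challenge tests whether tissue dosed in the animal retains enough activity to resist infection outside it. Rinsing removes most loose material, while drug taken up by the tissue comes along into culture. That carryover is part of what you want to measure, particularly for a lipophilic reverse transcriptase inhibitor such as MIV-150. Washing out the inoculum and following viral RNA for 14 days then distinguishes replication from leftover input.

The comparison would mislead if the later baseline tissue were simply more permissive, for instance because of hormonal state. However, one day of levonorgestrel allows little time for epithelial remodelling, and five weeks is ample for drug clearance and biopsy healing. Cycle stage may add scatter, but it is unlikely to produce a similar tenfold shift in the same direction in all five animals. Residual drug at baseline would, if anything, shrink the difference. Your shared virus stock and viability checks cover inoculum differences and poor tissue survival.

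With viability comparable, you could say that 24 hours of ring wear delivers enough antiviral activity to vaginal tissue to reduce ex vivo SHIV replication roughly tenfold. Report it as five paired comparisons, averaging the replicate explants within each animal. The result applies to the combination as a whole, and it would justify a larger study of how long the activity lasts and whether it protects animals from infection.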